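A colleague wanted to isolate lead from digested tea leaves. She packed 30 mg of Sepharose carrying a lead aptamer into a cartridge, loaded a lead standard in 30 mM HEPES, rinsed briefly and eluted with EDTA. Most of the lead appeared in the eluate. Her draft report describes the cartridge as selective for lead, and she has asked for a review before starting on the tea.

Most people would also choose a dilute buffer to limit competition. However, DNA then holds divalent metals regardless of sequence, so her recovery cannot establish selectivity. She should suppress that background by conditioning and loading in 5 mM MgCl₂ at pH 6.0, then washing with 5 mL of it, all at 4 °C. She should add cadmium and cobalt, run a poly-T cartridge alongside, and measure each metal in every fraction. Recognition should give roughly 80% lead recovery against 10% on poly-T, with both competitors largely removed. Tea digests will need their own check.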